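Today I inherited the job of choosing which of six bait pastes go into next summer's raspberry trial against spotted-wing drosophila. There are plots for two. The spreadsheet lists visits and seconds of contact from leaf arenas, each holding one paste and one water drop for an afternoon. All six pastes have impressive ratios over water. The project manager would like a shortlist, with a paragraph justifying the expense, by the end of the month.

These numbers come from flies meeting a lasting, moist object beside a drop that may disappear in an hour or so. Even foodless agar can collect several times water's visits and hold flies much longer. All six ratios could therefore look impressive without any attractive ingredient.

Before shortlisting, I will pair every paste directly with plain agar of equal volume, first confirming in empty arenas that it stays raised all afternoon. Drops go on opposite leaflets, sides randomised, with drinking water elsewhere. Agar against water will show the response to the blank, and paste against paste will inform the ranking.

Could I just divide the old ratios by an agar-to-water ratio? No, because visits to agar depend heavily on its neighbour and can collapse beside food. Each pairing needs its own analysis.

I will use paired tests for visits, model contact time separately, and give paste-to-agar ratios with confidence intervals across arenas. A wide interval spanning one leaves a paste unresolved. The evidence for this blank is narrow, so my own agar–water result matters. Field efficacy remains for the plots to establish.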